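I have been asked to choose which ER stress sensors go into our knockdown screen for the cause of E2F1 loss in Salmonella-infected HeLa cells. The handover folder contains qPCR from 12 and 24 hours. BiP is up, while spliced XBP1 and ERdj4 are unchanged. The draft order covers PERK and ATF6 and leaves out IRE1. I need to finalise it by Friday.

Spliced XBP1 arises in two steps: IRE1 cuts the message, and RTCB ligates it. ERdj4 follows from that product. My two negatives are therefore one observation, which could reflect falling RTCB while IRE1 keeps signalling through TRAF2 to JNK. BiP is too late and nonspecific to help. Dropping IRE1 could remove the very gene we want, so I will order two independent siRNAs against it.

Before screening, I need lysates with phosphatase inhibitors from 1, 4, 8 and 24 hours. I will divide phospho-Ser724/total IRE1 in infected cells by the matching mock ratio, verify the band by knockdown, and measure RTCB, phospho/total JNK and splicing. A phosphorylation rise beyond replicate scatter counts as activation, with splicing in its own column.

Then I will compare E2F1 loss under knockdown, 0.5 µM KIRA6 and 25 µM 4µ8C. Protection by the first two alone would implicate kinase signalling, since 4µ8C blocks just the RNase.

Labs disagree about this uncoupling, and RTCB's role is unproven, so I must see it in our cells before relying on it.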